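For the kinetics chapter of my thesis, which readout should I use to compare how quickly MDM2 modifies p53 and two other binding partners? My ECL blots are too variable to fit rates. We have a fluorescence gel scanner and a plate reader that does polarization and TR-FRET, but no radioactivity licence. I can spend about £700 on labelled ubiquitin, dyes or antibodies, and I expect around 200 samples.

Use the gel scanner, with a dye on each substrate. Loss of the unmodified band gives you comparable rates without transfer or antibody variation, and MDM2 autoubiquitylation stays invisible.

Spend the money on a sulfo-Cy5 maleimide, desalting columns and unlabelled ubiquitin, which should fit your budget. Buy the ubiquitin untagged, because a His6 tag can slow modification of one substrate while sparing another, which could distort your ranking. Aim for at most one dye per protein, and avoid NHS esters because they consume lysines. Since p53 has structurally important cysteines, label lightly and check each protein against its unlabelled version. Terminal labelling with sortase is the fallback.

Start with 100 nM E1, 1 µM UbcH5, 100 nM MDM2, 1 µM substrate, 50 µM ubiquitin and 2 mM Mg-ATP. Quench into reducing SDS buffer at 0, 1, 2, 5, 10 and 20 minutes. Scan wet gels below saturation, express the unmodified band as a fraction of its lane, and fit the early decline. Three substrates at three concentrations in triplicate take 162 samples, leaving room for pilots. Use Orange G loading dye, because bromophenol blue fluoresces in the Cy5 channel.

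Fluorescent ubiquitin is better if labelling harms your proteins, provided their products resolve from modified MDM2, but it measures total ubiquitin added, including chain extension. Its label may be harmless, but check each substrate's conversion against untagged ubiquitin on a stained gel first. TR-FRET would mainly be worth developing for a much larger screen.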